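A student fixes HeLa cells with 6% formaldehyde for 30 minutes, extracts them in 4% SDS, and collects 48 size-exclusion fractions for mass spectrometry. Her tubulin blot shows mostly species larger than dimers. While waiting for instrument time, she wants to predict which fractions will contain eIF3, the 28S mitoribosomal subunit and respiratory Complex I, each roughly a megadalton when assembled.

Establish that crosslinking worked in each compartment before predicting elution from assembled size.

**1. Where should she expect each complex?**

She should expect eIF3 early, but the 28S proteins and most Complex I proteins late, typically at tens of kilodaltons. SDS releases subunits that are not covalently joined, and even this heavy fixation can fail to preserve complexes in or facing the mitochondrial matrix.

**2. Why is her blot insufficient?**

Tubulin reports only on the cytosol. She should also blot unheated extract for a subunit of a known matrix complex and see whether it shifts above its monomer position.

**3. How can she test the prediction?**

She should calibrate the column in the SDS running buffer and divide each peak's apparent mass by the protein's monomer mass. Ratios near one across a complex suggest dissociation. If that complex is intact in a native separation, it probably received too few links. This check matters because the matrix pattern rests on limited evidence, and its cause has not been measured directly.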